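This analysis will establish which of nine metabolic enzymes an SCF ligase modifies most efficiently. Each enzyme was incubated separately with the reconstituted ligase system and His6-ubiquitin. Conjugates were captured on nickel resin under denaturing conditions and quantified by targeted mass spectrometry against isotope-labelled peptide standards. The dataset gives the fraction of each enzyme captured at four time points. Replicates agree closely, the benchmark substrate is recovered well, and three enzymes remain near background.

Ranking will await reactions with untagged ubiquitin. The His6 capture handle can itself inhibit modification of particular substrates, which neither peptide standards nor a successful benchmark would reveal.

Because untagged conjugates cannot be nickel-purified this way, we will immunoblot all nine enzymes and rank their initial ligase-dependent fractional loss of unmodified protein.

The effect is poorly characterised, so the three weak enzymes and the benchmark will receive both ubiquitin forms in otherwise identical reactions. Selective improvement without the tag will mark the spectrometry ranking as biased. Until then, near-background results remain inconclusive.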